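A microbiologist would naturally assume that two wells holding equal amounts of stain have grown similar biofilms. But bacteria gather both at the rim and on the floor, and a thick rim can mask a strong response below. Any total can do this when much of it comes from something that isn't responding.

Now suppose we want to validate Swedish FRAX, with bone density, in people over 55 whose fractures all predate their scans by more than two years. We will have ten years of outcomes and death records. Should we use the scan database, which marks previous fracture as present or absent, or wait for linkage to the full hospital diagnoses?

"Present" is our well. People with vertebral or multiple fractures may be its floor, and those with one other fracture its rim. Combined, they could make a serious underestimate look trivial, and we would pass the model.

We have reason to check. Canadian FRAX with density needs its major osteoporotic probability multiplied by 1.3 after a clinical vertebral fracture or at least two fractures, and its hip probability by 1.7 after at least two. A lone hip fracture needs neither, which no analogy could have told you.

Those numbers aren't established for Sweden, so wait for the diagnoses. For each history separately, divide observed incidence by mean predicted risk, counting death as a competing event. Confirm any correction in patients held back for the purpose.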